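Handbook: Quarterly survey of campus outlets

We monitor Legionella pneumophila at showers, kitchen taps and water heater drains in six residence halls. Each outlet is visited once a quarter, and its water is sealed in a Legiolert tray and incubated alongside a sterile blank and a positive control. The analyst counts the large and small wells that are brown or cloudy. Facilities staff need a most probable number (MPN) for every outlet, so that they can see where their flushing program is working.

A well can turn brown or cloudy through the growth of bacteria other than L. pneumophila. If such an organism colonizes one shower, it can fill that shower's trays every quarter while the heater supplying it gives true positives. Blanks, controls and dilutions do not identify what grew, so every reading starts as presumptive.

1. Collect about one liter per outlet. Concentrate the surplus for qPCR and plating on buffered charcoal yeast extract (BCYE) agar, which provide independent checks.

2. **Before discarding any tray, test randomly chosen positive wells from it by species-specific PCR.** Include both well sizes and work under BSL-2 containment. This step matters most, because confirmation at one outlet cannot vouch for another.

3. Match the number of wells to the certainty needed. When all n confirm, the one-sided 95% lower bound on the true-positive fraction is 0.05^(1/n), which is 55% for five and 74% for ten.

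4. If all confirm, report the MPN and the number tested. If any fails, test the remaining positives and recalculate from the confirmed large and small wells, or report the tray as unquantifiable. Never multiply the MPN by the confirmed fraction, because MPN is nonlinear and a full tray gives only a lower bound.

5. Streak PCR-negative wells onto BCYE and retest the colonies, since PCR can miss the target. Identify recurring interferents by 16S rRNA gene sequencing.

6. Compare each outlet's results. Full trays with negative plates and sporadic qPCR detections suggest interference. Positive qPCR with negative culture may instead reflect dead or nonculturable cells.

7. Assess flushing from confirmed values only, since false wells prove neither absence nor successful control. Where old trays are gone, label their readings presumptive and resample.

Less frequent confirmation may be reasonable at an outlet whose positives consistently confirm under stable conditions.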